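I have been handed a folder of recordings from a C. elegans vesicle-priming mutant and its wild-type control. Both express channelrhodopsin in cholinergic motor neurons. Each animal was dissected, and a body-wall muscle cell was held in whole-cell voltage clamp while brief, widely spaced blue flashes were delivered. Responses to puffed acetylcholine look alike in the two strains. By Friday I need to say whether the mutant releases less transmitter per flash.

My default is to compare peaks, which has a flaw in pooled muscle calcium imaging: priming mutants can peak normally, probably because their muscle becomes more excitable. With those data I would stimulate for two minutes and score the decline of each peak-normalised trace. But these cells were voltage-clamped, so I am reading synaptic current directly, and excitability cannot make up for missing transmitter. The acetylcholine responses also argue against a receptor difference. I will subtract the baseline, measure peak evoked current, average within each animal and compare genotypes as usual.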